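One serine in a linker can confuse a crystal structure. When a peptide is tethered to the binding protein 14-3-3, the kinase supplied to phosphorylate it probably modifies that serine too, letting the linker lodge backwards in the peptide's place. More generally, a tool trusted to make one change can make another whose product looks like success.

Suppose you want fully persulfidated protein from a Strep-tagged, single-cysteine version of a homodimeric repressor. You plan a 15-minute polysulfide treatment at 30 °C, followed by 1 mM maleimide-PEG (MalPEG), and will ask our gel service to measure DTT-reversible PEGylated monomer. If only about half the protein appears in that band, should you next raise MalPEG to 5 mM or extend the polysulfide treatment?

Either adjustment would be judged by a band that the detection chemistry can itself create. MalPEG corresponds to the kinase, and its unintended target is probably a sulfur bridge that polysulfide forms between subunits. Such dimers can become PEGylated monomers during labeling, landing exactly where labeled persulfide belongs. A stronger band might therefore mean more dimer made or opened, while you record more free persulfide. The crystallographer can remove the offending serine, but your cysteine is needed for both products, so you must look before labeling instead.

We advise repeating the original treatment first. A preparation can be all covalent dimer and still give the band you want, which supports only the conclusion that sulfur was incorporated. Keep one aliquot unlabeled, give a second 1 mM MalPEG, and give a third MalPEG then excess DTT. Request adjacent non-reducing lanes, with no boiling. Measure the dimer's share of the combined dimer and monomer signal in the unlabeled lane. If it is negligible, try 5 mM MalPEG. If it is substantial, vary the polysulfide treatment, including an unlabeled lane for every condition.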